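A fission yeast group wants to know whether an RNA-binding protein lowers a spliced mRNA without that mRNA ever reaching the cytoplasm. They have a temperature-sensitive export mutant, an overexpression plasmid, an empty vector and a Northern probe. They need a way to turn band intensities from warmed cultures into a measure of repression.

Most people would warm both transformants and calculate 1 − S(plasmid)/S(vector), where S is spliced signal normalised to a stable RNA.

Consider what makes up S. Let N be new nuclear mRNA, and B be background plus leftover cytoplasmic mRNA, assumed equal between cultures. If the protein removes a fraction r of N, the control reads N + B and the test reads (1 − r)N + B. Apparent repression is therefore rN/(N + B).

The nuclear exosome can degrade retained transcripts, so the export block itself shrinks N. As N approaches zero, even a powerful repressor appears inactive.

To restore N, delete rrp6 in the export mutant, keeping both single mutants and wild type as controls. To reduce B, let old mRNA decay as 2^(−t/h), for time t and half-life h. Use a vector-only time course to find the earliest harvest with little old mRNA and ample spliced signal.

The support is qualitative, comes from budding yeast and varies between labs. Check that your double mutant retains the RNA in its nuclei, that the deletion raises the control signal, and that overexpression lowers it again.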